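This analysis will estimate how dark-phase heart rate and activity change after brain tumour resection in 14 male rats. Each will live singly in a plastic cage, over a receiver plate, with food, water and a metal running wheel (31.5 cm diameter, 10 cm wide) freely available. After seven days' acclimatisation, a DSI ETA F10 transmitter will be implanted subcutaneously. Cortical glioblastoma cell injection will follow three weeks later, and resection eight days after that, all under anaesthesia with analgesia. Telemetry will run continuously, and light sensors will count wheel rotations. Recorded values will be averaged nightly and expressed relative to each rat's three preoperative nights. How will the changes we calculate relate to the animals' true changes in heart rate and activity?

Dividing by each rat's baseline cancels an error only if it stays proportionally the same, so I need to ask whether the nights before and after surgery are sampled alike. This implant sends a weak, short-range signal to the plate. A rat in a large metal wheel is raised away from that plate and partly surrounded by conductor, making dropouts likely just when its heart rate and movement are highest.

That would matter little if running were brief or constant. But rats can run for hours at night, and surgery is likely to reduce this, so the baseline loses more of its high values.

As a rough illustration, I'll take a rat spending a quarter of the night running at 480 beats per minute and the rest at 380. Its true mean is 405, but the recorded mean is 380. If it stops running after resection and averages 400, I would calculate a 5% rise when the true change is a 1% fall. Telemetric activity, inferred from changes in signal strength, would likewise miss the lost running, and could even rise as the rat spends more time on the floor.

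I therefore expect the calculated changes to describe mainly off-wheel behaviour, understating the fall in total activity and shifting the heart rate change upward. Before starting, I would match dropouts against wheel rotation times. If they coincide, use a plastic wheel or a second receiver beside it. Otherwise, code gaps as missing, report nightly coverage, and present off-wheel telemetry separately from rotations.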